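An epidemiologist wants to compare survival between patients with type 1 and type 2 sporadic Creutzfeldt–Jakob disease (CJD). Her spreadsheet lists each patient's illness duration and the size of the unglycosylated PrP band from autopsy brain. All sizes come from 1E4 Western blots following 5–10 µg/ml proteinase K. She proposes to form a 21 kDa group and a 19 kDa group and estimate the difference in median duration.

That grouping could count type 1 patients as type 2, distorting the survival difference. To see why, approximate each band's intensity as:

intensity ∝ fragment remaining after digestion × antibody response to that fragment.

Suppose 1E4 responds strongly to a short, weakly resistant fragment. With little enzyme, that fragment dominates, so underdigestion lowers the apparent size. With more, it disappears, leaving 21 kDa in type 1 and little or nothing where abnormal PrP is protease-sensitive. True type 2 keeps its resistant 19 kDa core. This mechanism is conjectural, and the observations behind it are too few to supply a correction factor.

Since all three can coincide at 19 kDa initially, only persistence above 25 µg/ml separates them. Hence, redigest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, detecting with 1E4 and 3F4. Since effective digestion varies, accept only doses where type 1, type 2 and non-CJD controls read 21 kDa, 19 kDa and blank.

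Compare survival between patients with lasting 21 kDa bands and those with lasting, 3F4-confirmed 19 kDa bands. Keep persistent doublets separate, and leave faded or unretested samples untyped.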